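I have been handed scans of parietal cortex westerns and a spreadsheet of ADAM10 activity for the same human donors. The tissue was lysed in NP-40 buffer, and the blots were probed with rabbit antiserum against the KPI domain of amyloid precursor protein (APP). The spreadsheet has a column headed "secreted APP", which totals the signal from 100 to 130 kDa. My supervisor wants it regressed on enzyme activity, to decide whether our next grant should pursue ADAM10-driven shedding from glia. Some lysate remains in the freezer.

I must establish which band is which, and rebuild that column, before fitting anything. Anti-KPI can show an extra species near 100 kDa that cleavage-specific sAPPα and sAPPβ antibodies both miss. If it is immature APP or APLP2 and varies among donors, it could flatten my slope or produce a spurious one. That warning comes from a single antiserum and few extracts, so I need to see it in ours.

I'll run pooled lysate on a 7.5% gel and image rabbit anti-KPI and mouse cleavage-specific anti-sAPPα in two colours. Our anti-sAPPβ is rabbit, so it goes on neighbouring lanes, probed separately. I want the KPI band that coincides with the upper sAPPα band, and I'll record where it sits against the ladder. The lower sAPPα band is from KPI-free APP695 and cannot vouch for anything near it.

Then I'll return to the scans with the activity values hidden, having first settled that unresolved lanes get rerun. Every lane gets the same narrow box on the upper band, ending at the trough above the 100 kDa signal. Background comes from clear membrane, and I'll normalise to loading. The lower band gets its own column, marked unidentified.

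Even the corrected number won't measure shedding. NP-40 brings full-length APP into solution, and losing 5–10 kDa on cleavage is too little to separate the forms reliably. A molecule could contribute to that band whether or not ADAM10 had cut it. I'll rename the column "APP-KPI immunoreactivity". To exclude full-length protein, I would need detergent-free, high-speed supernatants that test negative with an antibody to the intracellular C-terminus.

So the regression needs new donor blots, with the upper sAPPα band as the outcome and upper sAPPβ measured for comparison. Co-probing will let me recheck my boxes on each membrane. I'll also tell my supervisor that although brain APP-KPI is mainly glial, these blots cannot identify the source cells.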